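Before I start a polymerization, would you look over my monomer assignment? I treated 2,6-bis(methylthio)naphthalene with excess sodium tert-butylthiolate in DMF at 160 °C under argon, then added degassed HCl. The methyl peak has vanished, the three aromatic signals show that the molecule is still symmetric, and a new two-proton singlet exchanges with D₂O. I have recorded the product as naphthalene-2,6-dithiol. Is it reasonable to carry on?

Yes, your assignment is sound. Hot thiolate can strip out a sulfur and form a dibenzothiophene when two methylthio groups flank a biaryl bond at 2 and 2′. Your naphthalene has no biaryl bond, so that concern does not apply. Loss of the methyl peak, retained symmetry and two exchangeable protons support the dithiol in the usual way.

Complete your normal purity checks, dry the monomer and keep it under argon, since disulfide formation would upset the stoichiometry. Then weigh it as the dithiol and run the polymerization.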